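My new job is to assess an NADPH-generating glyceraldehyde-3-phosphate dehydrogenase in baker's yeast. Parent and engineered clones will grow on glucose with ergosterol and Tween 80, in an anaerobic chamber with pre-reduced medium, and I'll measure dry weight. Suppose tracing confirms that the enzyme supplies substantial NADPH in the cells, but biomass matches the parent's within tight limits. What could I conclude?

A working enzyme with no payoff makes me wonder whether a hidden cost is consuming the benefit. In aerated cultures, particularly on formate, extra NADPH supply can raise reactive oxygen species enough to do that. Labs differ on this, so in such cultures I would check by growing both strains with and without a scavenger.

But that cost needs oxygen, from which superoxide and peroxide are formed. These cells will spend the experiment without it, so neither electron leakage to oxygen nor weakened peroxide defenses could explain a tie. An antioxidant arm has nothing to uncover.

I'll read the result in the ordinary way: supplying more NADPH by this route doesn't improve biomass under these conditions. I'll report the confidence interval and move on to ATP supply.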